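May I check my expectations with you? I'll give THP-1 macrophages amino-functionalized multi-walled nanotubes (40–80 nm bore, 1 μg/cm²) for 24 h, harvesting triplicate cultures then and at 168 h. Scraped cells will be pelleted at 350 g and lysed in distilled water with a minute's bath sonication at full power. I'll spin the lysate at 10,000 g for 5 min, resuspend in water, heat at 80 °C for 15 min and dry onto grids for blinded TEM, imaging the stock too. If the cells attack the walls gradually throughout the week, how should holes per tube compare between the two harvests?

I first wonder whether the preparation could make holes itself. Sonication can damage nanotubes, especially already oxidized ones, but one minute in a bath is mild for multilayered graphitic walls. Distilled water and 15 minutes at 80 °C provide no meaningful etching chemistry, and any released enzymes are diluted and then heated. Both harvests get the same treatment, so handling might enlarge existing lesions but is unlikely to invent a large difference.

Then I consider what the spins discard. Scraping and pelleting at 350 g lose material from broken cells, while 10,000 g can leave fine fragments suspended. To erase the trend, the damaged tubes would have to be lost preferentially and in large numbers. With tubes this large, often aggregated with debris, I expect perforated ones to pellet much like intact ones.

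Dried cell residue could also hide small holes, although it should affect both harvests similarly and leave clean stretches to score.

I therefore expect more holes per tube at 168 hours than at 24 hours, probably larger ones too, with the stock lowest. The increase need not be sevenfold, because uptake takes time, the stock may have defects and neighbouring holes can merge.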